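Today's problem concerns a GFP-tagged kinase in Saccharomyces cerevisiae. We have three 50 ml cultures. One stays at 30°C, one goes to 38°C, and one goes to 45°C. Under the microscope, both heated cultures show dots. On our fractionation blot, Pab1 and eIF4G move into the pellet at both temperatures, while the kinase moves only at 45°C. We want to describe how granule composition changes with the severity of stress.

It is tempting to say that only severe heat recruits the kinase. But then what were those dots at 38°C? Mild-heat associations can come apart in a lysate, and Pab1 and eIF4G cannot vouch for any protein but themselves. We may have measured how firmly the kinase is held.

So we repeat the experiment with native and crosslinked cells side by side. The moment stress ends, fix a few cells for counting dots and split all three cultures. Harvest 25 ml directly. To the other 25 ml, add about 0.7 ml of 37% formaldehyde, giving 1%. Leave it in ice water for one hour, add glycine to 0.1 M, harvest and wash. This is the step that matters most, and it must precede lysis.

Bead-beat everything at 4°C in 50 mM Tris-HCl at pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40 and 1 mM β-mercaptoethanol, with EDTA-free protease inhibitors. Do two cold, ten-minute spins. The first, at 2,000 × g, clears the lysate, from which you save a total sample. The second, at 10,000 × g, gives your pellet and supernatant. Reverse the crosslinks in sample buffer at 95°C for twenty minutes, then blot.

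Does the fixed 38°C pellet-to-supernatant ratio now exceed the fixed 30°C ratio? If so, the kinase was probably recruited and then lost from our native preparation. Trust that only if Pyk1 stays soluble. Otherwise, ease the fixation and look for unbroken cells.

To learn what the dots are, test colocalization with stress granule and P-body markers at both temperatures. Also give a separate culture 100 µg/ml cycloheximide ten minutes before heating, which should block granules that need polysome disassembly.

The evidence behind this recovery is sparse, and fragility is its likely but unproven explanation, so replicate it and compare with your dot counts. And save native material if you want to assay kinase activity.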